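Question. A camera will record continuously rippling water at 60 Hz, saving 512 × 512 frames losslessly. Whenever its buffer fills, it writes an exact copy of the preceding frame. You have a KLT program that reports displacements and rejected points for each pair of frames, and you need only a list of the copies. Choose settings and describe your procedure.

Model answer. Compression noise might be expected to disguise copies, but lossless storage preserves them exactly. The scene also contains self-similar, deforming texture, on which trackers make false jumps, probably by pairing the wrong features. Measuring ripple velocities would thus require a window near 129 pixels, one pyramid level and a forward-backward threshold near 8 pixels.

Such errors, however, arise only when two frames differ. In a copy, every patch already matches perfectly where it stands. A true displacement, a false jump and a forward-backward rejection all give the same verdict, that the frame is new.

The ordinary settings therefore suffice. Use a 31 × 31 window, three levels and a 0.25-pixel threshold. Seed fresh features across each frame, track them into the next, and list that next frame as a copy when all the points stay exactly in place.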